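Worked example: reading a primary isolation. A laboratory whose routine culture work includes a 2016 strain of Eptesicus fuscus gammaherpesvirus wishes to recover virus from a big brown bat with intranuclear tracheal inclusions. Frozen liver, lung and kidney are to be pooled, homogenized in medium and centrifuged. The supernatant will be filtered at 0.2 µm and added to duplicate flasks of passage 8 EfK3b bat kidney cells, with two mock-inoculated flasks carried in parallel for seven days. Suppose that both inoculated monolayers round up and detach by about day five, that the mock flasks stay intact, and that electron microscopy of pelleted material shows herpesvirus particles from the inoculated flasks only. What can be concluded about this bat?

Let's follow the virus from bat to microscope. We start with liver, lung and kidney, so the trachea is left behind, and pooling erases which organ contributed. Freezing costs some infectivity, centrifugation removes cell-associated virus, and a 0.2 µm filter retains some enveloped herpesvirions, which are close to that size. Those losses could explain a negative result, but they cannot create a positive one, and a few surviving infectious particles are enough.

Next, the filtrate reaches the cells. Could toxic homogenate strip the monolayers while we merely pellet the input virus? Toxicity usually appears within a day or two, and routine electron microscopy needs roughly a million particles per millilitre, a lot to be left over from a filtered, diluted inoculum. Destruction around day five with visible herpesvirions fits replication much better.

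Could the virus have entered from somewhere else? The laboratory grows the 2016 strain, which would look identical. Contaminated cells or shared medium should also have affected the mocks, yet these are intact and show no particles. That leaves a transfer confined to the homogenate or its handling, which duplicate flasks would share and the mocks could miss. This is possible, but it requires a specific lapse, and nothing here points to one. Meanwhile, the bat had intranuclear inclusions before any culture work, which independently makes it a plausible source.

We can reasonably conclude that this bat carried an infectious herpesvirus in at least one of the three pooled organs. Eptesicus fuscus gammaherpesvirus is a likely candidate, but morphology identifies only the family. Sequencing the isolate against the 2016 strain, with PCR on untouched tissue, would establish its identity and confirm its origin. Linking it to the tracheal inclusions requires detecting the virus within those lesions.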